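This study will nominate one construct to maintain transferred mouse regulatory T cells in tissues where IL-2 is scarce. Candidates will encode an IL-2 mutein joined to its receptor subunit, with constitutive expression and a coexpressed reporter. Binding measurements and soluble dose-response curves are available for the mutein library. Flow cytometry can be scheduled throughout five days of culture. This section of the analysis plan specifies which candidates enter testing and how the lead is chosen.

Soluble potency will neither exclude nor rank candidates, because weak ligands can make effective fusions while potent ones remain near starvation levels. Since evidence for this is sparse, we will test strong through markedly attenuated muteins, each across several linkers. Every ligand-linker pair will be scored separately, as linker effects depend on the ligand. The primary endpoint will be the reporter-positive fraction on withdrawal day five divided by that on day one, interpreted against starved and fed controls. Nomination will require supporting Bcl-2 and dye-dilution results. An isolated phospho-STAT5 response will not qualify.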